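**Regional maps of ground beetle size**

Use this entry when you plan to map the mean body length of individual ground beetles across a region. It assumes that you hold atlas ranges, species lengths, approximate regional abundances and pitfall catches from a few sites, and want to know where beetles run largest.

Atlases record presence and regional abundances pool many habitats, so neither measures local numbers.

1. Average species lengths equally in each cell first. This usually beats rough abundance weighting for North American midwinter birds, but needs verifying for beetles.
2. Make an abundance-weighted version, because some metrics benefit.
3. Regress both on per-individual means from withheld, effort-corrected catches of the same species. R² shows tracking, while slopes below one reveal flattened contrasts.
4. Keep equal weights unless weighting clearly fits better. If both fit poorly, trap more sites.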